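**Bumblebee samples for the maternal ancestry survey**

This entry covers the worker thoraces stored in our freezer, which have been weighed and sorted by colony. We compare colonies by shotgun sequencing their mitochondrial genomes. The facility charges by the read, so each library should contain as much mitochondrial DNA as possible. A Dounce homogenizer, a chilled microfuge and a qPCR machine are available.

Thorax is the tissue in which, in moths, nuclear DNA escapes the clearing spin and leaves the next pellet unenriched. Bees may differ, so calibrate, spinning for 10 minutes at 4 °C throughout.

1. Clear homogenate at 1,000 × g to remove cuticle.
2. Spin supernatant portions at 2,000, 4,000, 6,000 or 8,000 × g to drop nuclear material.
3. Respin each **supernatant** at 13,000 × g to collect mitochondria.
4. Compare mitochondrial-to-nuclear qPCR ratios in pellets and homogenate to verify separation.
5. Adopt the force with the best final ratio and sufficient DNA, because it wastes the fewest reads.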